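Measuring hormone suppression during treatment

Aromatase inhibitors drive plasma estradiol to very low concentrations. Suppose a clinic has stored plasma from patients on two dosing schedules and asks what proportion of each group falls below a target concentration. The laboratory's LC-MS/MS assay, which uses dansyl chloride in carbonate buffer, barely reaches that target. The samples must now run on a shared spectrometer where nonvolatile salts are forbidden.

Dansylate the dried extracts with quinuclidine in acetonitrile, starting at 60 °C for 15 minutes. This should preserve the yield obtained in carbonate. The familiar catalyst 4-dimethylaminopyridine (DMAP) sacrifices about a third of the product, or over half with pyridine-3-sulfonyl chloride. The quantification limit could then exceed the target, leaving patients unclassifiable even with an isotopic internal standard. Bases must be matched to reagents, since DMAP is effective with the activated aryl fluoride MPDNP-F. This advice rests on little evidence, so compare absolute areas with carbonate preparations, desalting both alike, before classifying anyone.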